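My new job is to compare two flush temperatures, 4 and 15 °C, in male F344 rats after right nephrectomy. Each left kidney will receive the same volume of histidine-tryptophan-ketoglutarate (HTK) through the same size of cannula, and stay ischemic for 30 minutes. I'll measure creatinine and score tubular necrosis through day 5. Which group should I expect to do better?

My instinct says the colder one, but I am also exchanging the organ's contents, and cooling may be no help when the substitute fluid itself hurts the cells. Saline can behave that way, injuring rat kidneys similarly at both these temperatures, and more than warm clamping alone. It probably does so by supplying abundant sodium and no buffer just as the pumps stop.

That explanation needs an unsuitable fluid, and mine is a buffered, low-sodium preservation solution. With HTK, the usual expectation holds, and 4 °C should give less injury. I'll run the comparison as designed, sampling at baseline and on days 1, 3 and 5. Reports on brief flushing are mixed, so I'll check the prediction with my ordinary two-sided test, and claim only which temperature suits HTK better.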